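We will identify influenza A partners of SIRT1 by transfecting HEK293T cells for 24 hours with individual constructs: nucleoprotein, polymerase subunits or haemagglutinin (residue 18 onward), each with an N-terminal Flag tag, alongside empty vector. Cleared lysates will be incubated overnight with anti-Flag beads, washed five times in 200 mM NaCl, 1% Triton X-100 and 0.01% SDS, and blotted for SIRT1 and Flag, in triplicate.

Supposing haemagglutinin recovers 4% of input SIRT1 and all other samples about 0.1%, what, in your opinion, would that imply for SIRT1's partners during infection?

Follow your haemagglutinin from the moment it leaves the ribosome. During infection, its first 17 or so residues are the signal peptide that directs it into the ER. There it is glycosylated, forms disulfides and trimerises before travelling to the surface. Its ectodomain always faces the lumen or the outside, and only a tail of about eleven residues sees the cytosol. SIRT1, in the nucleus and cytosol, could reach only that tail.

Your construct begins with Flag and then residue 18, so as described it has no signal peptide. It emerges into the reducing cytosol, receives no glycans, cannot form its normal disulfides and carries an exposed hydrophobic membrane anchor. Within minutes it is likely to be held by chaperones, aggregating or marked for degradation. For up to 24 hours this misfolded protein shares a compartment with SIRT1, and it then has another night in lysate to collect partners. Hydrophobic associations of this kind can survive your washes. The fortyfold enrichment could be entirely reproducible, yet come from a form of haemagglutinin that infection scarcely produces.

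Nucleoprotein and the polymerase subunits do reach SIRT1's compartments, but each finds itself without its viral partners or genomic RNA. Contacts that require assembled ribonucleoprotein would be missed, and a transient enzyme-substrate contact could easily be lost over five washes. Their 0.1% therefore excludes little.

I would read the result as a probable artefact of mislocalised haemagglutinin, which does not establish it as a partner during infection or rule out the others. Restore the signal peptide with Flag after its cleavage site, and confirm glycosylation and surface expression. I expect most of the enrichment to disappear. Then immunoprecipitate endogenous SIRT1 from infected cells, including a mixed-lysate control for binding after lysis, and check any surviving association by proximity labelling in intact cells.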